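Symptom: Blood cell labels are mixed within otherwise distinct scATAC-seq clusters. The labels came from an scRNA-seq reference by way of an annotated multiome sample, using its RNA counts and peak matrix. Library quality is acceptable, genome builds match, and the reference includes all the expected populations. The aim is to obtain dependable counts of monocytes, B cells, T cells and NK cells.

Most peaks yield no fragments in any single cell. Combining counts by gene reduces this sparsity, which appears to matter more than retaining distal enhancers. Replace peaks in both ATAC datasets with identically normalized gene activity, counted over the gene body and 2 kb upstream. Rebuild the multiome ATAC reduction, project the query and repeat the transfer through the same paired cells. Improvement is not established for every tissue, so confirm that average per-type error falls on withheld multiome cells predicted from accessibility alone.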